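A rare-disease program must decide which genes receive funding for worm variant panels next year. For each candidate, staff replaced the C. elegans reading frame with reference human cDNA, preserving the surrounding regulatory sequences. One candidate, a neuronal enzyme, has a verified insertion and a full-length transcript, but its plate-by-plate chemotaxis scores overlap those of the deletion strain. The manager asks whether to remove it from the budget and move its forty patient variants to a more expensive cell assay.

**Question 1. Do these data justify moving the variants?**

They do not, because that decision assumes the enzyme cannot function in worms. A human cDNA transcribed between the native promoter and 3′ UTR can score as null even when its protein could substitute at one copy. Neither sequencing nor RT-PCR shows that enough protein is made.

**Question 2. What should the program pay for first?**

It should fund one redesigned reference strain containing the native promoter, GFP::T2A, the human coding sequence with its stop codon, the unc-54 3′ UTR and a retained downstream selection cassette. Staff should reproduce the full set because the responsible element is unidentified. Its only established use is PTEN at daf-18, and it is inappropriate if this gene requires its own UTR regulation.

**Question 3. Which outcome settles the budget?**

Fund the panel in that layout if, in same-day assays including wild type, the reference outperforms a matched null well beyond plate variation. Otherwise, overexpress the cDNA from an array in the relevant neurons. Array rescue favors further expression work, while continued failure makes conserved-residue editing or the cell assay more reasonable.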